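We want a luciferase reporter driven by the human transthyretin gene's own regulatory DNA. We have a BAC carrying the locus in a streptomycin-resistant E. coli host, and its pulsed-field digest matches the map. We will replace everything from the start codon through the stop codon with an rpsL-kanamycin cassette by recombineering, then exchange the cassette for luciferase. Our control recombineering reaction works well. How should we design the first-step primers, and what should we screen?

The detail that matters is the locus. At human transthyretin, a cassette pointing with the gene fails to give a stable intermediate, so point it against the gene.

Consider how a usable colony arises. The cassette must recombine, and the resulting BAC must then survive many generations in E. coli. Therefore:

Usable yield = correct recombinants × fraction that propagate intact.

Your control speaks only to the first term. The cassette's own promoter lets it confer resistance either way, and its later removal makes direction irrelevant to the final map. Neither fact protects the second term, which can depend on direction and can be zero. Transcription into neighboring DNA is one possible cause, but the mechanism is unknown. The evidence covers only this locus, so build both orientations at untested ones.

1. Call the 50 sense-strand bases before the start codon U and the 50 after the stop codon D. Read the cassette from promoter to kanamycin end.
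2. Reversal puts the kanamycin end beside U. The forward primer, 5′ to 3′, is thus U followed by the reverse complement of the cassette's last 24 bases.
3. The promoter end lies beside D. The reverse primer is thus the reverse complement of D followed by the cassette's first 24 bases.
4. Amplify, recombineer and select on kanamycin. Screen both junctions by PCR in 96-well plates, pairing the upstream primer with an outward-facing kanamycin-end primer and the downstream primer with an outward-facing promoter-end primer. Check positives by restriction digestion and pulsed-field electrophoresis.
5. Modified and unmodified BACs can share a cell, so electroporate verified DNA into a fresh streptomycin-resistant host, selecting for backbone and cassette. Require the expected digest and streptomycin sensitivity after regrowth.
6. Restore recombineering functions and exchange the cassette under streptomycin selection, with luciferase pointing in the gene's direction. Retransform, repeat the digest, and sequence the insert and junctions.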